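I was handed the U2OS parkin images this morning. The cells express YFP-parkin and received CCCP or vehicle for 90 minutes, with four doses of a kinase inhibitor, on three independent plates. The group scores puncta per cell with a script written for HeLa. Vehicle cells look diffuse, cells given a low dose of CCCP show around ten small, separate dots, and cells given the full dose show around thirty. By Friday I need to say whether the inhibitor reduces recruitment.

Can I keep the HeLa score? That depends on whether more recruitment makes more separate objects in these cells. It fails when a cell gathers its parkin into one or two large clumps, because an inhibitor can shrink and dim a clump that still counts as one. In that case I would measure total punctum area and punctum-to-cytoplasm intensity for each cell.

These cells, though, make dozens of separate dots, and the low CCCP dose falls between vehicle and the full dose. A partial response therefore already shows up as a lower count, which is what I need for detecting partial inhibition. I will keep the script.

I will run it with identical settings for all conditions, average the counts within each well, and compare each inhibitor dose with CCCP alone, treating plates as the independent replicates. As usual, I will check cell numbers for toxicity and look over the mitochondria. If counts fall with dose in healthy cells, I will report reduced recruitment at 90 minutes.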